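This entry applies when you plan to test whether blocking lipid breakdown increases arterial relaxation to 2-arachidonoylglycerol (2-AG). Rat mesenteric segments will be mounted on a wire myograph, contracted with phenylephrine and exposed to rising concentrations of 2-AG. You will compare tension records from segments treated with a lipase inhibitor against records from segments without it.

1. Choose 300 nM JZL184 or 30 nM MAFP. Either enhances the 2-AG response, whereas higher concentrations, including the 1–10 µM used on cells, may relax the artery directly and imitate enhancement.

2. Incubate for 40 minutes before adding 2-AG, so that the inhibitor has time to act.

3. Because the threshold for direct relaxation is unsettled, first compare inhibitor alone with matched vehicle in a few contracted pairs, covering the incubation and a full curve's duration.

4. If the inhibitor segments lose more tone, lower the concentration and retest. Otherwise, proceed with your curves.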